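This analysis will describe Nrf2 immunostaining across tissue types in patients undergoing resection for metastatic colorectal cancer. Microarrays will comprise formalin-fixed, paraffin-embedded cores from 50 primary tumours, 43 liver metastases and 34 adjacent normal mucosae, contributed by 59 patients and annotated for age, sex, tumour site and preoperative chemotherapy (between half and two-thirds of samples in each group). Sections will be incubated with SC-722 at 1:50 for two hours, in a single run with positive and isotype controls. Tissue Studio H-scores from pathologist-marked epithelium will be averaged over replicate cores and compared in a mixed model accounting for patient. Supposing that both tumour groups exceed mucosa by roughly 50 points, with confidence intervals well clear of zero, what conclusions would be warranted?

A difference of 50 points is a sixth of the 300-point H-score range, equivalent to half the epithelial cells staining one intensity grade higher. The single staining run removes batch differences, scoring marked epithelium limits the influence of stromal content, and the mixed model allows for patients contributing several tissues.

Preoperative chemotherapy deserves a thought, because cellular stress can induce Nrf2. To create the difference through unequal exposure, however, it would have to be much commoner among tumour samples than mucosal ones, and all three groups lie between half and two-thirds treated. Even if treatment added a generous 60 points, the largest possible imbalance would contribute only about 10. An effect confined to tumour cells would have to add roughly 75–100 points, persist through the usual weeks between chemotherapy and surgery, and act on tumours that otherwise stained no more than mucosa. That is an unlikely combination, and the recorded treatment status allows scores to be tabulated for treated and untreated samples alongside the main estimates.

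The result will therefore be read as it stands. In patients undergoing resection for metastatic colorectal cancer, epithelial Nrf2 immunostaining is higher in both primary tumours and liver metastases than in adjacent normal mucosa, by about 50 H-score points, with a similar elevation at the two tumour sites.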